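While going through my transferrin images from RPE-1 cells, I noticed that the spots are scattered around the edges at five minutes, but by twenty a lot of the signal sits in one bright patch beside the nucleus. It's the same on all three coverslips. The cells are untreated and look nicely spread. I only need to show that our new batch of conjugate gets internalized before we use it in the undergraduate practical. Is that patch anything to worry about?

No, that patch is just what transferrin should do. It first enters early endosomes near the cell edge, then collects in the recycling compartment, which sits around the centrosome beside the nucleus. Seeing that progression on all three coverslips is good evidence that your new batch is being internalized and trafficked normally, so go ahead and use it.

For the practical, keep the same concentration and both time points, since the change from scattered spots to one patch is easy for students to recognise. Save today's images and exposure settings as a reference for the demonstrators and for checking the next batch.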